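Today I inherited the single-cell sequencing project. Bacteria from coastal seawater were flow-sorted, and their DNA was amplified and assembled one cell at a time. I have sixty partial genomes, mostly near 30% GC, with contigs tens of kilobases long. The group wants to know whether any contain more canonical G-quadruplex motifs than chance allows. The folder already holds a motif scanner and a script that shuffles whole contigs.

That script would flatten any kilobase-scale G-rich patches, where chance motifs concentrate, so I could mistake patchiness for enrichment. I need to keep guanines near where they started. I'll shuffle inside each non-overlapping 1-kb segment, retaining dinucleotide counts, then reconnect the segments in order and scan both strands. With 1,000 rounds, my p-value is (1 + rounds with at least the real count)/1,001. My claims will rest on this comparison. If an excess appears only against whole-contig shuffling, I'll report that the motifs share it with their surroundings.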